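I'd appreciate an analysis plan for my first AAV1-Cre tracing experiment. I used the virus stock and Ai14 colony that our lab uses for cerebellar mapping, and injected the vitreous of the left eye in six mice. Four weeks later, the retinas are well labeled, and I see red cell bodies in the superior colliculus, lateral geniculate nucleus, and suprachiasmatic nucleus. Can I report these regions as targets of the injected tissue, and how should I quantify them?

Yes, the usual reading applies. Suprachiasmatic cells are a possible warning sign when AAV1-Cre goes into the cerebellar nuclei. From there, virus can reach parabrachial neurons, probably along the superior cerebellar peduncle, and their targets get mistaken for cerebellar ones. You injected the eye, so no fluid was deposited anywhere near that tract. All three regions are also established retinal targets. You can go straight to ordinary quantification without a parabrachial leakage screen.

1. Image each injected retina and record how much of it is labeled. Uneven coverage will affect where and how many central neurons appear.
2. Take brain sections at a regular interval from a random start, sampling closely enough to get several through the small suprachiasmatic nucleus.
3. Outline each region using a counterstain and an atlas before viewing the red channel, so the labeling does not set the borders.
4. Collect confocal stacks with consistent settings. Count a cell only when red signal fills a soma with an identifiable nucleus, because labeled retinal axons also fill these regions.
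5. Keep the two sides separate. Expect the colliculus and geniculate to be labeled mainly on the right, while the suprachiasmatic nucleus receives substantial input on both sides.
6. Process an uninjected littermate in the same way to measure background reporter expression.
7. Report counts and densities for each mouse alongside its retinal coverage, and use the mouse as the unit of analysis. Show a representative section from each target.

Describe the cells as transsynaptically labeled neurons in known retinal targets. AAV1 labels only some of the neurons that receive input, and its efficiency may differ among cell types, so avoid presenting the counts as total recipient numbers or synaptic strength. The suprachiasmatic nucleus belongs in the figure with the other two regions.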